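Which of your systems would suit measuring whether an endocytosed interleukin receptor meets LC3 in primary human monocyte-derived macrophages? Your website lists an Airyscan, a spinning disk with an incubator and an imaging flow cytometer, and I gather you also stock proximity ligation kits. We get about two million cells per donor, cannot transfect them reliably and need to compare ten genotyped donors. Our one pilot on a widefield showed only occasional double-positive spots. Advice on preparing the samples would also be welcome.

I'd use the Airyscan with endogenous staining, because it best distinguishes LC3 on a receptor vesicle from a close neighbour. Occasional double positives are plausible for a brief encounter. Imaging flow uses more cells and resolves less, while the spinning disk is better if throughput becomes limiting. Keep proximity ligation for confirmation, with single-antibody controls.

Seed about 50,000 cells per well in glass-bottomed eight-well chambers. Block Fc receptors, feed labelled non-blocking receptor antibody with cytokine, and pilot 0, 15, 30 and 60 minutes, with and without E64d/pepstatin (10 µg/ml each). Also pilot bafilomycin A1 (75 to 100 nM, from one to two hours before cytokine until fixation). It reveals IL-10RB overlap, probably by slowing turnover, but may not suit your receptor or primary cells. Prefer a Fab, since Fc engagement can recruit LC3. Fix in 4% PFA, permeabilise with digitonin and stain LC3B.

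Include unstimulated, drug-only, isotype and zymosan-positive controls, keeping bafilomycin off the zymosan wells because it blocks LC3-associated phagocytosis. Score LC3-positive receptor vesicles in 50 cells per condition, blind to genotype, treating donors as replicates.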